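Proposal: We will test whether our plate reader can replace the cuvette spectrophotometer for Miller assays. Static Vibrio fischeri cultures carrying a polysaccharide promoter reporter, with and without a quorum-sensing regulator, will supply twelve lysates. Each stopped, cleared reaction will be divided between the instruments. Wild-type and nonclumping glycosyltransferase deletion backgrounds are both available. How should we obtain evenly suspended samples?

Review: The easy choice is a stock with a defect in the very pathway being reported, and such defects can contribute effects that get attributed to another mutation. Here, the deletion could make the regulator look like a repressor although it barely affects the promoter in matrix-producing cells.

To mislead you, however, that difference would have to support a claim about regulation. Your comparison is between two readings of one reaction. Whatever the deletion does to enzyme production, both instruments receive the same yellow product at the same concentration.

Use the nonclumping strains. Dilute the lysates to span your working range, correct for path length, and plot the difference between paired readings against their mean.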